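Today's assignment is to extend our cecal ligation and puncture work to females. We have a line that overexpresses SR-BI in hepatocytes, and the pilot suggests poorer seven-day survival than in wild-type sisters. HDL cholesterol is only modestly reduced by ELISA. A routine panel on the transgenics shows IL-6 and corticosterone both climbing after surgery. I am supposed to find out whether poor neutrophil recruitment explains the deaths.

Surviving sepsis takes adrenal steroids, and mouse adrenals rely on HDL for their stored cholesterol. Liver overexpression can all but exhaust those stores at rest, even with little adrenal transgene expression. Our hormone rise could therefore be inadequate, and the ELISA says nothing reliable about reserve. The sparse adrenal evidence concerns males, so I must look for myself.

I'll quantify cortical Oil Red O coverage in both genotypes before surgery and a day afterward, and compare septic corticosterone with that of wild-type sisters.

Above all, each genotype gets a replacement arm and a vehicle arm. Replacement is subcutaneous 6α-methylprednisolone at 1.6 mg/kg with fludrocortisone acetate at 40 µg/kg, in 20 mL/kg saline containing 3% DMSO, straight after surgery. Four daily half doses follow.

My test is whether treated transgenics outlive vehicle transgenics. Matching treated wild-types is insufficient, because steroids might worsen their survival. A benefit alongside depleted lipid and low hormone would implicate the adrenals, whereas benefit alone might be anti-inflammatory. If nothing improves, neutrophils remain a candidate.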